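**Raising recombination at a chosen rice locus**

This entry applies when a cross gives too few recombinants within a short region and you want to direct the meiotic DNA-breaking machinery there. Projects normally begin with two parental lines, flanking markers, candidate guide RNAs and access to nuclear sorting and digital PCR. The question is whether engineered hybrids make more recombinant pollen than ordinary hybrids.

1. **Build dCas9-SPO11-1 with the intron-containing genomic sequence.** A cDNA fusion is shorter, but can be nonfunctional under the same promoter and should not be expected to stimulate crossovers.
2. **Demonstrate rescue first.** Transform callus from a spo11-1 heterozygote's seeds and score homozygous null regenerants for fertility against dCas9-only controls. Wild-type plants are fertile regardless. Confirm intact fusion in anthers, because free SPO11-1 could also rescue.
3. **Screen many hybrid events.** Few combine full-length protein, accumulation of each guide and target binding by ChIP-qPCR.
4. **Run mixed parental pollen beside test and wild-type hybrids.** It reveals false recombinants, which can be as common as true ones. Load 1,000–2,000 nuclei per 26,000-partition well, expecting genotypes for about a fifth.
5. **Calculate (test − background)/(control − background) from recombinants per genotyped nucleus.** Raw ratios understate changes. Report both, carrying uncertainty from all three counts.
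6. **Verify independently.** Stimulation has little supporting evidence and varies between labs. Retest heterozygous progeny, including guide-free siblings with the fusion, and check the baseline in F2 plants, counting two meioses each.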